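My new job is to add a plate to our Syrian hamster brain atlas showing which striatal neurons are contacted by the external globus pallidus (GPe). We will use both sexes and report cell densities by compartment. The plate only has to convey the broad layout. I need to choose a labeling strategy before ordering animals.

The main thing to find out is whether the two directions of this circuit look different in hamsters. In male rats they do. Cells projecting to GPe are spread evenly, while GPe boutons crowd into matrix. There, AAV1-Flpo injected into GPe switches on a striatal reporter almost solely in matrix. Rejecting the virus because of the heavy return projection could therefore cost me a good tool.

That finding belongs to male rats at one titer, and labs disagree in their results, so I need my own evidence in each sex. Nobody has shown that this workflow beats the alternatives, but it gives me a clear decision.

First, I'll prepare reference animals, some with anterogradely labeled GPe boutons and others with 5% FluoroGold at my intended virus coordinates, given at least four days before perfusion. If the two maps look alike, I'll drop AAV1, since counting would miss even heavy backward labeling.

Second, fresh animals will receive AAV1-Flpo in GPe at 7 × 10^12 vg/mL, followed after seven days by the Flp-dependent reporter in striatum. I'll wait three more weeks.

Third, I'll test for leak and regional bias by leaving out Flpo and pairing the dependent reporter with a constitutive one, matched in capsid but different in color.

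Fourth, I'll draw striosomes from mu-opioid receptor staining and pair each with an equally large patch of adjacent matrix, so that compartment size can't pose as preference.

Fifth, I'll verify key inputs with optogenetic recordings. Neither these nor the counts reveal the virus's route. Forward passage across synapses is the favored account, but selective uptake by returning axons could look identical.

Labeling that tracks FluoroGold, or a bad control, sends me to another technique. Labeling that tracks boutons, with sound controls, goes into the atlas as putative GPe recipients.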